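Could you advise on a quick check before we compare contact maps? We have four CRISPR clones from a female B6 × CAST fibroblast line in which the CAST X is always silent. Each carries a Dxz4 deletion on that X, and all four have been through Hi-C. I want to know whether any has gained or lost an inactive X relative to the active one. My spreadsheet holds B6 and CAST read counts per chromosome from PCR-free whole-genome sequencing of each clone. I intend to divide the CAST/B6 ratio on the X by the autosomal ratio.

Go ahead with that calculation. Total counts can mislead when they come from Hi-C, where pairs within a chromosome inflate the inactive X, sometimes more in edited clones than in their parent. There you would count only pairs between chromosomes. Your spreadsheet comes from genomic sequencing, which involves no contact capture, so folding does not enter the counts.

Use all well-mapped, deduplicated, allele-assigned reads. For each clone, divide CAST/B6 on the X by CAST/B6 from the summed autosomal counts, omitting clearly imbalanced autosomes. Expect about 1 for equal abundance, 2 for an extra inactive X and 0 for its loss.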